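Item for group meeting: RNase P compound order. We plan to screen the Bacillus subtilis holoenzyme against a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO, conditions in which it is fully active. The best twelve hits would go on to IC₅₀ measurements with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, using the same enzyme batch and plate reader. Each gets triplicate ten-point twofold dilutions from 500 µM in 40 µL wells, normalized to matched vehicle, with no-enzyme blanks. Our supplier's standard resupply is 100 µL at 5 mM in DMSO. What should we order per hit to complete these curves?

By quantity alone, the standard resupply looks ample. A 40 µL well at 500 µM contains 20 nmol, a twofold series needs about twice that, and triplicates bring the total to 120 nmol. That is 24 µL of a 5 mM stock, against 100 µL supplied.

However, reaching 500 µM from 5 mM puts 10% DMSO in the top well, and in every well if vehicle is held constant. The enzyme tolerates that in the screen, but with ten times the magnesium, four times the ammonium acetate and a different substrate. High ionic strength stabilizes RNA folding and substrate binding, whereas DMSO weakens base pairing and tertiary structure. In the follow-up buffer the ribozyme has less stabilization, and the substrate depends on two separate strands staying annealed.

The protein subunit supports activity at low magnesium, so failure is not certain. Still, there is a real risk that 10% DMSO removes much of the usable signal. Matched vehicle can correct for modest inhibition, and blanks can subtract background, but neither rescues a reaction that barely runs. Sharing the enzyme batch and reader does not address this. If the assay tolerated only 1% DMSO, the standard stock would cap the curves at 50 µM, however many vials were bought.

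The safer order is therefore about 1 mg of each hit as dry solid, to dissolve at 50 mM where solubility permits. At a molecular weight of 400, that gives 50 µL, far above the 2.4 µL consumed, and reaches 500 µM at 1% DMSO. Before ordering, run a compound-free DMSO titration with the two-strand substrate in the follow-up buffer. The standard vial is an adequate substitute only if activity holds at 10%.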